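"The enzyme is dead," you might say, when a generous dose of purified oxygenase fails to restore activity to a lysate. Yet a smaller dose can work. The surplus probably ties up scarce partner proteins, leaving few complete complexes. Whenever a shared supply is fixed, an excess can make a sound reagent look useless.

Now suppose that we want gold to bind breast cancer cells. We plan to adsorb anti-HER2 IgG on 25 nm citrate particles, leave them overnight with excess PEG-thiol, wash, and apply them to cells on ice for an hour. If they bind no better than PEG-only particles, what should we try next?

Ask what is in excess and what is fixed. Our surplus is thiol, and our scarce partner is the gold surface. You might discard a perfectly good antibody that is no longer on the particles.

Adsorbed antibody can drop below detection during this backfill and wash, probably because thiol dislodges it. With the enzyme we would cut the dose, but we want our PEG coat, so we give the antibody its own sulfur anchor. React it overnight in the cold with orthopyridyl disulfide-PEG-succinimidyl valerate, 2.5 linkers per IgG. Offer ten antibodies per particle and expect about five to stay. Labs disagree about the loss, so measure retained protein on both preparations, then repeat the cell test.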